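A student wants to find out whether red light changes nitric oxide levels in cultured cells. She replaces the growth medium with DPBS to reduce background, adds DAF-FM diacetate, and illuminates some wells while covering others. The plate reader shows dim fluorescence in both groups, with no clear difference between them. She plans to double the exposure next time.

The fuel available during illumination can decide whether a cell's nitric oxide signal rises, stays level or falls.

**Question 1. Why is doubling the exposure the wrong first move?**

Plain DPBS contains no respiratory substrate, and its absence can both lower the baseline and erase the response. She should restore fuel first. As rough guides, she can expect a 15% rise with pyruvate, no change without substrate, and a 20% fall with succinate about an hour after exposure. Adding just any fuel is therefore unsafe, and she cannot assume that glucose or arginine will serve.

**Question 2. How should she repeat the experiment?**

She should prepare DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. On the same plate, she should include substrate-free buffer and any other fuel she intends to use, giving each its own foil-covered shams. A suitable starting exposure is 635 nm at 0.8 mW/cm² for 60 minutes at 37°C. Wells with a nitric oxide scavenger and illuminated wells of cell-free dye will check specificity.

She should read immediately and at intervals for several hours, calculating 100 × (exposed − sham)/sham for every buffer and time. Raw values belong beside the percentages, because dim baselines magnify small differences. Since the dye accumulates signal, production rates come from slopes. Once the buffer is settled, she can test several doses by varying duration at fixed irradiance.

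**Question 3. How far can she trust the expected pattern?**

It is known for only one retinal pigment epithelial line, one wavelength and one probe. Pyruvate supplies complex I through NADH while succinate feeds complex II, but that explanation remains unproven. Her own pilot in the matching buffer should set her predicted direction and sample size, and it will not establish what happens in complete medium or tissue.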